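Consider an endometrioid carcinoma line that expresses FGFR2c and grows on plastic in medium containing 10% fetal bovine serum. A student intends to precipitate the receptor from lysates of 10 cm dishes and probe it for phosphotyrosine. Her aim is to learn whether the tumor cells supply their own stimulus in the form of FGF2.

The experiment should compare dishes left in full serum with dishes held in 0.5% serum for 16 hours. Both are assessed for endogenous FGF2 and for phosphorylation that an FGFR inhibitor abolishes. Customary starvation alone is inadequate: it depresses both measurements in one line of this type, masking a likely autocrine loop while leaving stimulation by added FGF2 intact. Because laboratories' findings differ, and certain FGF loops in other tumors persist without serum, each line must be tested. When starvation reduces basal phosphorylation, further work should proceed in 10% serum.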